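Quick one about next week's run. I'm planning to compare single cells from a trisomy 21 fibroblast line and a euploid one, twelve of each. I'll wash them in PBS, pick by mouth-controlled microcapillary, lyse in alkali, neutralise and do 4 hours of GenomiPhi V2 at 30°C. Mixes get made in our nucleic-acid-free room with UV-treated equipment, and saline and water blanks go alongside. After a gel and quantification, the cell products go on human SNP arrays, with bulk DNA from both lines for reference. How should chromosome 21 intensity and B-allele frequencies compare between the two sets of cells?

Phi29 will amplify stray human DNA too, but with your clean setup, traces should be minor beside a cell's roughly 6 pg, and wouldn't selectively raise chromosome 21 in one line. Your blanks cover this, though primer-derived product there needn't mean contamination.

Averaged across chromosome 21, the trisomic cells should show higher intensity. The theoretical ratio is 1.5 (log2 0.58), which arrays compress to roughly 0.2–0.4 in log2. Bulk DNA will show heterozygous B-allele bands at one third and two thirds, versus one half for euploid. In single cells, uneven amplification and allele dropout will smear those bands towards 0 and 1, so chromosome-wide intensity will separate your groups more clearly.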